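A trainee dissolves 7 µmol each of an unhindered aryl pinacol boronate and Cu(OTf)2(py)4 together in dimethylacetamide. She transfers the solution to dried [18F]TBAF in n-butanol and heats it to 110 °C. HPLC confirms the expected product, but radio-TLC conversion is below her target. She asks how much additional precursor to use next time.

1. Should she increase the precursor yet?

No. Premixing boronate with copper can sacrifice roughly half the conversion, exaggerating how much precursor she needs.

2. What should she do first?

She should dissolve them separately, stir the copper with the fluoride for 5 minutes at room temperature, add the boronate last, and heat for 10–15 minutes. This may let a helpful copper–fluoride complex form.

3. Is improvement guaranteed?

No. The evidence is narrow, so she should compare both orders in replicate at her present loading.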